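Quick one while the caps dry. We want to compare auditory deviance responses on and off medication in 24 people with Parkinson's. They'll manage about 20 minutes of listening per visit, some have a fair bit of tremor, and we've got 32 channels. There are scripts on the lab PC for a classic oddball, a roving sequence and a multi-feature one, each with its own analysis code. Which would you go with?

I'd go with the classic oddball, because tremor will cost you trials and it concentrates your 20 minutes on one simple, well-established contrast.

1. Use 50 ms standards and 100 ms deviants, with 15% deviants, at least two standards before each, and 500 ms between onsets. Three six-minute blocks give 324 deviants, so you can lose a third and still keep over 200.

2. Counterbalance visit order and match the time of day. Off usually means at least 12 hours without levodopa, longer for long-acting drugs, agreed with their clinician. Record the on session about an hour after dosing.

3. Support the head and arms, play a silent film, and check hearing before setting the level.

4. Record accelerometry or EMG from the more affected arm. Medication changes tremor, and 4 to 6 Hz overlaps the MMN, so artefact could mimic a drug effect and can't simply be filtered out.

Choose roving if your hypothesis concerns how predictions build with repetition. Multi-feature is better if you want to know which sound features are affected, and gives nearly as many trials per deviant, but adds comparisons with only 24 people.

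Pilot on two patients with marked tremor, running the analysis code through to the end to see how many deviants survive. If the code requires five identical preceding tones, it may discard about half, leaving enough for a clear MMN but perhaps too few for a smaller medication effect. The best minimum is uncertain, so I'd prespecify two, for standards and deviants alike, and check whether five gives a similar effect size.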